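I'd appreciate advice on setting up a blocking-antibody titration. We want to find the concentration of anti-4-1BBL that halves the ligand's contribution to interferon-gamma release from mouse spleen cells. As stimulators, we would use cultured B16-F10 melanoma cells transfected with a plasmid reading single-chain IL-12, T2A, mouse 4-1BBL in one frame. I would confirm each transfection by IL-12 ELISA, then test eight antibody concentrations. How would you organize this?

Start by changing the plasmid, because your antibody needs something to block. T2A yields two proteins from one frame, but in cultured B16-F10 cells your order almost wipes out surface 4-1BBL staining while IL-12 is secreted well. Your ELISA would pass, IL-12 could still drive interferon-gamma, and a flat titration could make a good antibody look inactive.

1. Move 4-1BBL to the start. Retain its membrane anchor, drop its stop codon and add no signal peptide. Follow it with T2A and then IL-12, complete with its signal peptide and the final stop.
2. Seed 10,000 cells per well. Transfect 600 ng total DNA of the new construct, the two genes on separate plasmids, or empty vector.
3. After 48 hours, measure ligand on intact cells by flow cytometry and IL-12 in the supernatant by ELISA. This order brings the ligand-positive fraction of B16-F10 cells back to about that of separate plasmids.
4. Continue if both products are within about twofold of separate plasmids. If both are weak, troubleshoot transfection first.
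5. Run a pilot co-culture that includes IL-12-only stimulators at a similar cytokine level. Ligand-first B16-F10 cells induce roughly a sixth as much interferon-gamma as those given separate plasmids, so see which leaves enough ligand-dependent signal to titrate.
6. Run your eight concentrations with an isotype control, and fit the midpoint between the unblocked and fully blocked responses.

The scientist writes back, "Do we actually know why the ligand goes missing when it comes second?"

The expert replies, "The cause is unresolved. IL-12's signal peptide might interfere with the ligand's insertion into the membrane, or that particular junction might be faulty. You don't need to choose between those guesses to proceed. Build it ligand-first, and use separate plasmids for the titration if the pilot's signal is too small."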